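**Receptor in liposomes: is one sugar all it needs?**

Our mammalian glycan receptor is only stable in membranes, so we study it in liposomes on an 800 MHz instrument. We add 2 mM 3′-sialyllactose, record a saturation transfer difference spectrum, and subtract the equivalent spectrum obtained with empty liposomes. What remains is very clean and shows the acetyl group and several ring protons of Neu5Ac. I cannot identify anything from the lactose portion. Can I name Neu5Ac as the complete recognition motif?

**Best answer**

You need two more compounds before you can say that. Your subtraction removes membrane background, but the experiment still detects only nonexchangeable protons close to the receptor. Galactose might be anchored through O4 and C6, where the nearby proton signals are crowded, while its readable H1 and H3 receive almost no saturation. A stronger magnet won't move those protons closer to the protein.

Get 6′-sialyllactose and the α-methyl glycoside of Neu5Ac. Run each alongside your present ligand, keeping the liposome batch, sugar concentration, temperature and saturation time the same. Give each its own empty-liposome subtraction.

- If everything binds, Neu5Ac is enough, though the affinities may differ.
- If only 3′-sialyllactose binds, the motif probably includes galactose in that linkage.
- If just the 6′ isomer fails, suspect steric hindrance.
- If just the glycoside fails, suspect additional contacts available with either linkage.

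Evidence for silent but essential neighbours is limited, so I can't give you odds. Confirm your result by competition or an affinity assay, particularly as a slowly dissociating ligand can also look blank. Quote the tested concentration with any negative.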